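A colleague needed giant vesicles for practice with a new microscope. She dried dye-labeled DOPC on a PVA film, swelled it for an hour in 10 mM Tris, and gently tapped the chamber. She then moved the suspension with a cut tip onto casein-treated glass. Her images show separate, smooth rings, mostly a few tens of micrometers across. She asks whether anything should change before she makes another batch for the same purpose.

Her procedure is sound, and she can repeat it as it stands. Tapping becomes a problem when the swelling buffer contains salt at around physiological strength, such as 150 mM NaCl. Vesicles then develop as crowded hemispheres anchored to the PVA, and a knock detaches them in tightly packed groups. That situation calls for a sparse lipid film and gentle pipetting just above it.

She swelled her lipid in 10 mM Tris alone. In such a low-salt buffer, DOPC forms separate, closed spheres, and a light tap is the appropriate way to release them. Her images agree with this, since they show individual vesicles of the expected size. She also judged them after transfer, which is the stage that shows whether a preparation is usable.

For the next batch, she should swell for an hour in the same buffer and tap gently as before. The cut tip and casein treatment should stay, because they limit damage during transfer and bursting on the glass. She can then go straight to imaging.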